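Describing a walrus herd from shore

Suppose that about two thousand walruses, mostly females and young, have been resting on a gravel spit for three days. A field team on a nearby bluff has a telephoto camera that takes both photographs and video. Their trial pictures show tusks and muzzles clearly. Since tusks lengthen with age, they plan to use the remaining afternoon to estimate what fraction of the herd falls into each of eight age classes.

The choice of frame deserves the greatest care. A tusk angled out of the image plane appears at its true length multiplied by the cosine of that angle, and a modest angle easily passes unnoticed in an isolated photograph. Measuring one attractive portrait per animal therefore makes the herd too young.

First, select animals randomly throughout the herd, because dependent young gather near the water, particularly after the first day. Record about 40 seconds before and after each selection frame.

Second, inspect many frames of every animal, however satisfactory the first appears. Choose the one in which the tusk lies closest to a right angle with the line of sight. Expect to improve the view roughly half the time.

Third, divide tusk length by snout width for a frontal view, or by snout depth for a side view. Identify calves and yearlings by body size, and apply these lower limits to older females.

| Age in years | Width ratio | Depth ratio |
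|---|---|---|
| 2 | 0.10 | 0.09 |
| 3 | 0.27 | 0.36 |
| 4–5 | 0.45 | 0.66 |
| 6–9 | 0.65 | 1.05 |
| 10–15 | 0.94 | 1.59 |
| Over 15 | 1.27 | 2.13 |

Fourth, place unmeasurable animals by eye into 0–2, 3–5 or 6+ years where possible. Discarding them would disproportionately remove the youngest.

Finally, score a subsample using both the first acceptable view and the best. Report, by initial class, the proportion reassigned and the mean signed change with a bootstrap interval, and combine unstable classes.

Frame choice may alter around a third of fine assignments but only about one in twenty broad ones. These figures rest on little evidence and should not serve as correction factors. If only stills are obtained, emphasize the three broad classes and declare the likely bias toward youth. Even ideal views leave natural overlap between classes.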